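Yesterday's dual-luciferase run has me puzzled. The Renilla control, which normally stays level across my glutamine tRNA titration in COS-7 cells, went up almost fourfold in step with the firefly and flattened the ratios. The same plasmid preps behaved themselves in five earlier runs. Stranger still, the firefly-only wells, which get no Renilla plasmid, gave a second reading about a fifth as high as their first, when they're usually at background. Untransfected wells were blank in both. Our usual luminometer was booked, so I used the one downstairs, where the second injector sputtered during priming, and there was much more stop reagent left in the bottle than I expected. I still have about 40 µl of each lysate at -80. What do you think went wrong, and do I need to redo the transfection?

The second injector almost certainly underdelivered the stop reagent, and you shouldn't need to redo the transfection. Unquenched firefly light carried into the second reading, making Renilla appear to follow firefly and flattening the ratios. Your firefly-only wells show about 20% carryover, and the sputtering and leftover reagent point to air or a partial blockage in the line.

Thaw the lysates, bring them to room temperature, mix and reassay 10 to 20 µl with freshly prepared stop reagent, ideally on your usual luminometer. Test a firefly-only lysate first, and check that its second reading is back near background before committing the rest. Measure both luciferases again so that each ratio comes from the same aliquot.

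If you have to use the downstairs instrument, flush and reprime the injector, then check its delivery by weighing dispensed water (100 µl should weigh 100 mg). Adding stop reagent by hand with consistent mixing and timing also works. If quenching fails even then, use a new bottle.

I wouldn't rescue yesterday's numbers by subtracting 20%, because delivery probably varied between wells and that reagent also supplies the Renilla substrate. Retransfect only if the thawed lysates read too low, or if Renilla still climbs despite a clean quench. Let the people downstairs know about the injector, too.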